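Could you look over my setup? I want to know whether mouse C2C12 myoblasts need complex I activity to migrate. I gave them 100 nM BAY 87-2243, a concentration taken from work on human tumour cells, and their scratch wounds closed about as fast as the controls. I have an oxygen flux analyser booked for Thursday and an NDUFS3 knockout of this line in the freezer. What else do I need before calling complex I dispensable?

First establish that you blocked it. Mouse cells can need roughly twentyfold more of this drug than human cells, although evidence covers few lines.

On Thursday, titrate to at least 20 µM, then add oligomycin, optimised FCCP, and rotenone with antimycin A. Subtract the final rate from the FCCP rate, and take the lowest dose leaving almost nothing relative to vehicle.

A high dose can still be specific. Give it to your knockouts for 72 hours with pyruvate and uridine. If they grow as well as vehicle-treated knockouts, repeat the scratch assay at that dose.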